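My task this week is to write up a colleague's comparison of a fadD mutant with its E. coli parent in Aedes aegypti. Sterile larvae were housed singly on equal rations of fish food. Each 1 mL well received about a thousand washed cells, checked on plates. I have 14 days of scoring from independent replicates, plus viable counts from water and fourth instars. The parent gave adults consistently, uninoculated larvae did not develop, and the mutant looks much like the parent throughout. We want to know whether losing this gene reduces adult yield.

Before accepting a negative result, I should consider whether the inoculum could have fed the larvae. That is a concern around 10⁸ CFU/mL, where cells raised in rich broth probably carry enough ready-made nutrients to hide a metabolic defect.

Here, a thousand cells in 1 mL is 10³ CFU/mL. Almost all the bacterial biomass had to be made in the well from the larval diet, so the mutant's metabolism was put to the test. The parent worked at this dose, and the counts show comparable growth and colonisation. I have no reason to request another dose.

I will go ahead with a binomial mixed model, `adult ~ strain + (1 | replicate)`, and tabulate stalled larvae and deaths separately. Then I will read the confidence interval for the strain effect. If it excludes a meaningful loss, I will say that the gene is dispensable for adult yield at 10³ CFU/mL on this fish food. If it is too wide, I will call the result inconclusive and ask for more replicates.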